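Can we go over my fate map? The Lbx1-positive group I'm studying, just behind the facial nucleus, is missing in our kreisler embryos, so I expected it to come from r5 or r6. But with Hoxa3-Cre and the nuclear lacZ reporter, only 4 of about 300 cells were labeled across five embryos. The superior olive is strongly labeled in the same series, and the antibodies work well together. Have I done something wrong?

Probably not. My best bet is that your cells come from caudal r6. The Hoxa3-Cre transgene is described as an r5/r6 driver, but it covers r5 and rostral r6 and misses caudal r6. That would explain their position, their loss in kreisler and the lack of label. The superior olive is largely r5-derived, so it can't reveal this gap.

I would cross MafB-Cre, which covers all of r6, to the same reporter. The exact edge can vary with reporter and background, so compare both drivers at E10.5 to E11.5, using Egr2-Cre for r5 and Hoxb4 or Hoxd4 for the r6/r7 boundary. Check that the dorsal progenitors that produce Lbx1 neurons are labeled. If MafB-Cre labels most of your group, caudal r6 is the likely source. Some differentiated neurons express MafB, so check that yours don't switch on Cre late.

If MafB-Cre also misses them despite full coverage, they probably come from a neighboring segment, most plausibly r7, and are lost secondarily. Kreisler disrupts patterning beyond the simple loss of two segments, so the cells could lack a signal, a migration route or a target. They might also be displaced or have switched off Lbx1. The facial nucleus is itself abnormal in kreisler, so search a wider series using an independent landmark and a second marker if you have one.

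For positive evidence in that case, I would use a Hoxb4 or Hoxd4 enhancer Cre for r7 and behind, or an r4-specific Hoxb1 enhancer Cre. Staining kreisler embryos and littermates from E11.5 to E14.5 for Lbx1 and cleaved caspase-3 should help show whether the group never forms, goes astray or dies.

There is no need to count more embryos from the present cross. With 4 of about 300 cells labeled and good staining, you can report the group as not derived from r5 or rostral r6, with caudal r6 untested.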